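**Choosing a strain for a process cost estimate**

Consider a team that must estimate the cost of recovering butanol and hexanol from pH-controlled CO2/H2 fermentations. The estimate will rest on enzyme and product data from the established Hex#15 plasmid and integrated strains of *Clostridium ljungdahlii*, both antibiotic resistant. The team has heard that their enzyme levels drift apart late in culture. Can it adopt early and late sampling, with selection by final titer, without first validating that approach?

The customary single harvest in early exponential phase comes too soon to separate these strains. Similar totals can differ nearly threefold by stationary phase, so the costing could be built around the poorer producer. This is the system in which the pattern is known, and the team can adopt the fuller approach directly.

After locating each plateau with a pilot growth and product curve, grow parallel triplicates with equal gas supply, pH regime and antibiotic exposure. Matching matters to the estimate: the integrated strain's titer advantage is roughly five- to eightfold with equal antibiotic, but exceeds tenfold when only the plasmid strain is dosed. Harvest in early exponential phase and at each strain's entry into stationary phase, quantify the enzymes against peptide standards, and measure titers when they stop rising.

Cutting back to one harvest for a larger screen would need a preliminary check. Early stationary phase is the first candidate, but a few strains should show which time follows titer better.

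For this estimate, the team should take both harvests and cost the process on the winning strain's measured final titer.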